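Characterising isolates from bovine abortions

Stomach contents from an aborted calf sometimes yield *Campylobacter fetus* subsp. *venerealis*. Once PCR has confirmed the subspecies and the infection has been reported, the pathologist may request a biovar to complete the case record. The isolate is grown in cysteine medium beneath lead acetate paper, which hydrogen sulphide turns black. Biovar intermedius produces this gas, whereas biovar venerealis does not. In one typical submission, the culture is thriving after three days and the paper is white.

Read the paper again on day five before naming the biovar. Three days reveals only about four-fifths of intermedius isolates, and the extra time uncovers most of the others. Continue microaerobic incubation at 37 °C in a sealed container, with an uninoculated control to expose contamination. Late blackening indicates intermedius.

Paper that stays white calls for L-cysteine transporter PCR, which yields 310 bp for venerealis and 714 bp for intermedius. Without that check, venerealis remains a presumptive identification. Because the later reading rests on sparse evidence, laboratories should verify it against PCR.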